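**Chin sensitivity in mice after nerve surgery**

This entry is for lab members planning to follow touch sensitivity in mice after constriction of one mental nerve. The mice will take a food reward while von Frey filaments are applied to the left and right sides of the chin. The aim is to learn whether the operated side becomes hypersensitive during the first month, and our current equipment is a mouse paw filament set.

1. **Do not use the opposite side as the control.** In fasted, hand-fed male Sprague–Dawley rats, constriction raises the uninjured side's chin threshold while the injured side's stays stable, which mimics hypersensitivity. Whether mice do this is unsettled, so do not assume that side holds still.
2. **Find the force range before surgery.** Chin thresholds in those rats lie near or above the top of the paw series, and testing needs filaments reaching 40 g. Those forces cannot be assumed for mice. Choose a series that brackets your baselines with room above.
3. **Take three baselines per side and include shams.** These references reveal which side moves, whatever the cause. Keep both even if you drop the reward, since that might not stop a drift.
4. **Retest blind every few days and plot each side's raw thresholds.** Ratios hide which side changed. Add stronger filaments if readings pile up at the top.
5. **Decide from the operated side's own course.** A rise on the other side cannot establish hypersensitivity, so report it only when the operated side falls against its baseline and shams.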